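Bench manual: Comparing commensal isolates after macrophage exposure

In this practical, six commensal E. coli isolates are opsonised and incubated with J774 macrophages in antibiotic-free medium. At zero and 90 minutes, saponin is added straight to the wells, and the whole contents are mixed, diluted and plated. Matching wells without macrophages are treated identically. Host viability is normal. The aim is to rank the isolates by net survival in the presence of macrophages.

1. Consider where departing bacteria end up. Under continuous gentamicin, live exit can resemble clearance even with normal host viability, and release needs measuring separately. Here, there is no antibiotic and the whole well is sampled, so bacteria that exit are still counted. No extra collection step is needed.
2. Divide each 90-minute count by its starting count to allow for unequal inocula.
3. Divide by the corresponding macrophage-free ratio, because isolates grow at different rates.
4. Rank these values as usual, showing replicate variation so that near ties are apparent.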